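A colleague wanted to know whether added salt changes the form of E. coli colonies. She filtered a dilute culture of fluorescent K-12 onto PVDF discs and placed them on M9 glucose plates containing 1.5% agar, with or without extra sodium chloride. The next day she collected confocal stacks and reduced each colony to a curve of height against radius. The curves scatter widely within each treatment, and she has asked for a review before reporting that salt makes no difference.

That conclusion should wait until she has repeated the work in a ΔfliC strain. Her design relies on firm agar to hold the bacteria still, but they are resting on PVDF, where their flagella can still move them, probably through a film of liquid. Each colony becomes lopsided in its own way. Averaging around its center blends unlike profiles, and the scatter between colonies could easily conceal a modest salt effect.

I recommend the following changes.

1. Delete *fliC*, which encodes flagellin, and use that strain in both treatments. Its fluorescent marker should be chromosomal and constitutive. Keep *flu* and *fimA*, because reproducible colonies do not require losing these phase-variable adhesins, and removing adhesin or matrix genes may change shape.
2. After five hours in LB, dilute about 1:5,000 into M9 with 0.5% glucose. Shake for 16–22 hours at 37°C, diluting again as needed to hold OD600 under 0.6.
3. Collect cells on sterile 0.45 µm PVDF, checking by microscope that they lie singly and far apart.
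4. Transfer the discs at once, cell side up, to the 1.5% agar plates, each poured with 8 mL per 35 mm dish. Grow at 37°C.
5. Image the old and new strains at 24 hours. Average radially only once the deletion strain shows circular outlines and matching profiles in all directions.
6. Overlay independent replicates, and compare treatments by local slope, height and diameter.

She should keep ages equal, because growth turns from exponential to linear at roughly 24–32 hours. She should also trace the outer surface, since oxygen-dependent fluorescent proteins stay dark in the anoxic core.

Support for the deletion comes from images under one set of conditions, so her pilot needs to include the salted plates. Her eventual answer will apply to colonies without flagella. If she cares about salt acting through motility or flagella in the matrix, this strain is unsuitable.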